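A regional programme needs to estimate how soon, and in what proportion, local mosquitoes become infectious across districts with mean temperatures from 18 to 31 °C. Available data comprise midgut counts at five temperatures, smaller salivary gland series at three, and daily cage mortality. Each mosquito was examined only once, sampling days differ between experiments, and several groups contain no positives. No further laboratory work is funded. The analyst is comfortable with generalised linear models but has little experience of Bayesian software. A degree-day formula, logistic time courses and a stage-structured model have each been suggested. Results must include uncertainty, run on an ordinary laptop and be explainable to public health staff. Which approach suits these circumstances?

Use logistic time courses fitted as binomial GLMs, combined with a simple survival model. Each mosquito contributes one positive or negative result, so different sampling days are no obstacle, and everything runs easily in R.

- Model gland positivity against days since feeding and temperature, pooling the three series and allowing for experiment where it is not confounded with temperature. Keep the groups with no positives. If they cause separation, use bias-reduced fitting with brglm2.
- Allow for a plateau, because an ordinary logistic curve eventually makes every mosquito infectious. Model it as oocyst prevalence times conversion, the share of oocyst-positive mosquitoes that ever become gland-positive, then multiply by a timing curve. Estimate oocyst prevalence from the midguts with a quadratic temperature term, and give conversion its own temperature dependence. Fitting that scaled curve takes a short custom likelihood or link function. Check conversion against plateau gland prevalence divided by oocyst prevalence.
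- Take care above 28 °C, where established infections can fail and midgut counts overstate infectiousness. For P. falciparum in Anopheles gambiae, conversion is nearly complete at moderate temperatures but may be only one in seven at a constant 30 °C. This is uncertain for field populations and other species, so if your gland series miss that range, show hot districts under both full and low conversion, going lower still at 31 °C.
- Fit daily deaths with a complementary log-log binomial GLM including age and temperature, treating dissected mosquitoes as censored.
- Multiply survival by gland positivity to estimate the proportion alive and infectious each day.
- Bootstrap the whole calculation about 1,000 times, resampling experiments or cages if there are enough, and otherwise simulating from the fitted models and noting that the intervals may be too narrow.

For each district, report the days to 10% and 50% of the plateau, and the number per 100 mosquitoes taking an infectious meal that survive to become infectious, all with 95% intervals. Flag districts outside the gland temperature range as extrapolations. A cool series with no positives may simply have ended too early. Cage survival also flatters field survival, so show scenarios with daily survival of 0.80 to 0.95, and vary temperatures seasonally.

The degree-day formula is a useful cross-check on timing, but gives no proportion and is unreliable near its lower threshold. A stage-structured model would make fuller use of the midgut counts, and becomes the better choice if many districts require extrapolation and an experienced collaborator can help.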